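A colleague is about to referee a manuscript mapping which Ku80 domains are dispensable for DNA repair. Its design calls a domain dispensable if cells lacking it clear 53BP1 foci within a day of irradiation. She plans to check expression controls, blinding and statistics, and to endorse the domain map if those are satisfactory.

Her review should also ask whether the breaks are gone, since every "dispensable" call rests on vanished foci. In quiescent, camptothecin-treated cells, TDP1 H263A largely clears foci, yet comets at double strength of the drug rank it below the blocked H493R variant. If weak signalling of leftover breaks is responsible, a Ku80 deletion might conceivably hide a defect too. She should request foci and neutral comets for every construct and control at one dose, before, immediately after and 24 hours after irradiation, and reject "dispensable" for any deletion whose tails persist.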